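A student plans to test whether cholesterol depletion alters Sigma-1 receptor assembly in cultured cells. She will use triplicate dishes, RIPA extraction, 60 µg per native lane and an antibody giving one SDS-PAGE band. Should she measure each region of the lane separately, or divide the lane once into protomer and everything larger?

Pooling assumes that a marker remains exclusive after the conditions change. Yet new conditions can put it on things that it never marked before. Natural killer cells, for instance, pick up the T cell marker CD3 when grown with activated T cells, and are then mistaken for them.

Her antibody's record comes from denatured samples. On a native gel, "everything larger" could include background, raising the apparent oligomer share and muting any response to depletion.

She should measure separately. At this load, a prominent top band can occur even in knockout cells, and it recedes at about 25 µg. Though unexplained, it is probably non-specific. She should verify that the middle and lower regions vanish in a knockout, and that treating cells with the antagonist BD-1047 (2 µM, three hours) shifts signal from lower to middle. Her oligomer share is then the middle divided by those two together.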